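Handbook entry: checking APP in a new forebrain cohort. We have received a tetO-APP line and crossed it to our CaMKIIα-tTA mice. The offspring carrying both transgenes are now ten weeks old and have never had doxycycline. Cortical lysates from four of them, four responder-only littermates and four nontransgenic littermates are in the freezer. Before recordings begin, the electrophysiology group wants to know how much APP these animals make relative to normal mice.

1. Read the genotype first. Expression can fail outright when CreER must switch on a separate tTA converter, as can happen with ztTA and tetO-APP despite that converter's strong promoter. Here the CaMKIIα promoter makes tTA directly. There is no converter to choose or stop cassette to excise, so proceed with the routine blot.
2. Load equal protein from all three groups, together with a dilution series, because ratios are meaningful only within the linear range.
3. Probe with 6E10 alongside a known positive lysate. This antibody recognizes human APP and so identifies the transgene product.
4. Probe for total APP with Y188, which recognizes both mouse and human protein, and for GAPDH to correct for loading.
5. Divide each animal's APP/GAPDH ratio by the mean nontransgenic ratio. A value of 1 means no added protein.
6. Report the mean and spread for each group. The responder-only mice show whether any expression occurs without tTA, and the double transgenics give the figure that the electrophysiologists need.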